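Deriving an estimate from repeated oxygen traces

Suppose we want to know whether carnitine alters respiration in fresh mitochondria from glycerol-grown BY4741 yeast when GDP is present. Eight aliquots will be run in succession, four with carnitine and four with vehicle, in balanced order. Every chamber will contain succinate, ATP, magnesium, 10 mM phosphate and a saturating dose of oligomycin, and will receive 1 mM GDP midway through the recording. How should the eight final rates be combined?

Write each final rate as R = B(1 + s), where B is the rate before GDP and s is the fractional stimulation.

Stimulation occurs because nucleoside diphosphate kinase turns GDP and ATP into GTP and ADP, and that ADP drives phosphorylation. When this route is working, s is roughly 1 in a preparation's first trace and 0.25 afterward. For n controls that include the first,

mean s ≈ [1 + 0.25(n − 1)]/n = 0.25 + 0.75/n.

The excess, 0.75/n, can make an inert treatment appear inhibitory, which is why phosphorylating preparations need their first trace reported separately.

Here, however, oligomycin blocks ATP synthase in every chamber. In this high-phosphate medium, GDP then gives no stimulation, so s = 0 and R = B in first and later traces alike. The excess term disappears, leaving the ordinary estimate:

carnitine effect = mean of four carnitine rates − mean of four vehicle rates.

Express each rate per milligram of protein, treat the aliquots as technical replicates of one preparation, and use all eight traces, including the first.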